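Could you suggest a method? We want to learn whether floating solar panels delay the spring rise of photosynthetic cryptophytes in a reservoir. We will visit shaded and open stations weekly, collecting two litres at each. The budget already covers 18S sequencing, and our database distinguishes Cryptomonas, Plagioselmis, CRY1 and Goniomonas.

The delicate step is deciding who photosynthesises. Categories built from familiar members often take in strangers that live differently. Pancreatic stellate cell preparations, for instance, can look pure while containing many surface lining cells, which share their markers and escape the usual exclusions.

Likewise, dropping CRY1 and Goniomonas apparently leaves cells without chloroplasts among the reads of photosynthetic genera, though the evidence is limited. They can abound before the bloom and need no light, so they could mask a real delay.

Take your curve from cells. Fix an aliquot with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it. Label cryptophytes by CARD-FISH with CryptoB and score each for chloroplast autofluorescence, confirming that known phototrophs still glow. Compare stations using plastidic cells per millilitre.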